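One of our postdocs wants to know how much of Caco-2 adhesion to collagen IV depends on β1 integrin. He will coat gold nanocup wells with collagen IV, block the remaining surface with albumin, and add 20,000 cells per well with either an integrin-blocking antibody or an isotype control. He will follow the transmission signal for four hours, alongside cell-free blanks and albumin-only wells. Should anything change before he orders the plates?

Nothing needs to change. The choice of coating becomes a concern when the goal is simply to get Caco-2 cells attached and visible to a nanocup sensor. For that purpose, polyethyleneimine (PEI) gives more attachment and signal than collagen IV when both are used at 100 µg/mL, although experience varies across labs and anyone adopting it should verify the gain against bare gold on a first plate.

This experiment asks about adhesion to collagen IV itself, so the coating is the binding partner under study. Replacing it with PEI would remove the interaction he wants to measure, and a larger signal from that surface would not answer his question, however PEI produces it.

The rest of the design suits the purpose. Seeding 20,000 cells avoids the sparse signals of lighter seeding, the albumin-only wells show background sticking, and the isotype control accounts for nonspecific effects of adding antibody. He should order the plates, coat them with collagen IV, and compare the blank-corrected curves with and without integrin blockade as he intends.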